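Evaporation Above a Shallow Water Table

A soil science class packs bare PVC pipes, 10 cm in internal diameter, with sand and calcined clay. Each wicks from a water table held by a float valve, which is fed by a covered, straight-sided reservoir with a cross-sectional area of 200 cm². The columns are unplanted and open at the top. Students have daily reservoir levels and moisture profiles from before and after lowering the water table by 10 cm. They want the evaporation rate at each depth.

Begin with what removes water from a column. When soybean does so, the record depends on plant health. Bare PVC can then mean stunted, shallow-rooted plants, and a clay that wicks well can still cause necrosis or early death. Such work calls for polyethylene sleeves and a test of the clay through to maturity. These columns contain no plants, so neither injury can occur, and the ordinary water balance applies to the pipes as built.

First, conservation of mass requires that inflow equal evaporation plus leakage plus any increase in stored water.

Second, the float valve admits water only to replace what leaves the water table. If the reservoir has area A and its level falls by h, the inflow is A × h. The cover keeps the reservoir's own evaporation negligible.

Third, remove the storage term by choosing a period with steady moisture profiles. After the water table is lowered, the mix gives up stored water, so the reservoir's fall understates evaporation. Exclude about four days after the change, or longer if the profiles are still drifting.

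Fourth, remove the leakage term by inspecting the fittings and then sealing the column tops. The reservoir levels should almost stop falling.

Fifth, with both terms gone, inflow equals evaporation. Over t days, the daily volume is Q = A × h / t. Here each centimeter of fall represents 200 cm³.

Sixth, divide by the exposed surface, which is π × 5², or about 78.5 cm², and multiply by 10 to convert centimeters to millimeters. With h in centimeters, the rate in millimeters per day is E = 10 × 200 × h / (78.5 × t), or about 25.5 × h / t.

Finally, calculate E for each column at each depth, using periods with similar room conditions. Report the mean at each depth and the mean within-column difference, with their standard errors.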